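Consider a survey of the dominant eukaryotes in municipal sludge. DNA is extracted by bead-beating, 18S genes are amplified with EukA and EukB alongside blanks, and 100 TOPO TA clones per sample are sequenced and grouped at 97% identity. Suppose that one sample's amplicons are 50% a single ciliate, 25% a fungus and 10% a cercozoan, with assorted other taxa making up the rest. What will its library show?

I start with where those percentages sit in the process. Bead-beating efficiency, primer matching and the huge rRNA gene copy numbers of ciliates all affect how organisms become amplicons. But these proportions already describe the amplicons, so only later losses can change the library.

Next, I follow the products into the vector. EukA and EukB give nearly full-length genes of roughly 1.8 kb, all with the same primer ends, so A-tailing and topoisomerase joining should treat them similarly. Shorter inserts clone more readily, and a large intron could disadvantage the fungus, but nothing here suggests one. Ordinary length differences are too small to erase a twofold lead. Primer dimers and empty vectors would cost me usable clones without favouring a taxon.

Inside E. coli, could one insert be selectively lost? These genes need not be expressed, so the unusual genetic code of many ciliates is irrelevant, and I see no particular reason to expect toxicity. After sequencing, grouping at 97% should absorb most polymerase errors and variation between gene copies. Chimeras may add a few false rare groups, but should leave the abundant ones recognisable.

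I therefore expect the library to mirror the amplicons, with about 50 ciliate clones, 25 fungal clones, 10 cercozoan clones and 15 others. Sampling alone gives rough 95% ranges of 40–60, 17–34 and 4–16 for the three main taxa. The ciliate should clearly lead, while many rare taxa will appear once or be missed. I would report these as shares of amplified 18S genes, which need not match cell numbers or biomass.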